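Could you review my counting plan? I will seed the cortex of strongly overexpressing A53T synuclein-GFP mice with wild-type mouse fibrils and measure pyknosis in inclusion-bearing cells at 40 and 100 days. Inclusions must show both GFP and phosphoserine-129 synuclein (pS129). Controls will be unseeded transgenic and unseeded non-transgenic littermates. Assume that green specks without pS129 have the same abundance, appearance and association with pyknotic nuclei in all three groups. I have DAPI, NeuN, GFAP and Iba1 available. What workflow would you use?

Your double-positive rule suits this experiment. It becomes a concern when seeding produces real GFP inclusions that lack pS129. In this line a small number can do so, often in pyknotic cells, and leaving them out may understate death. On your assumption, however, the negative specks are just as common in mice with neither GFP nor injected fibrils, and seeding adds none. They are background fluorescence, and counting them would mix unrelated cells into your result.

Here is the workflow I would use.

1. Image all groups with identical settings, and code the files so that the scorer does not know the group or collection day.

2. Set the threshold for bright, compact GFP using the unseeded transgenics. Use the non-transgenic sections as your reference for tissue background.

3. Accept an object when it passes that threshold and also stains for pS129. Count each host cell once, however many deposits it contains.

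4. Examine its DAPI nucleus through the depth of the cell, applying one fixed criterion for shrinkage and condensation.

5. Assign the host using NeuN, GFAP or Iba1, on neighbouring sections if channels are limited. Neurons account for about half of inclusions at your first collection, and astrocytes for about 90% at your second.

6. For each mouse and cell type, divide pyknotic inclusion-bearing cells by all inclusion-bearing cells. Treat the mouse as the unit of analysis, and keep the two days separate.

Read these fractions as snapshots. Half of the neurons that form an inclusion are gone in about a week, whereas median survival in non-neuronal cells is beyond 80 days. Cleared cells leave nothing to score, so a low value at day 100 does not show that neurons were spared.

Exclude the specks, cite the non-transgenic control as your reason, and go ahead with the pS129 requirement.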